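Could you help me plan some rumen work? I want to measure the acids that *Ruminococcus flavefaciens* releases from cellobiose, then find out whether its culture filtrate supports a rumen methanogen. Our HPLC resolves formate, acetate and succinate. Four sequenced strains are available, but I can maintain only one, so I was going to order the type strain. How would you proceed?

The acids in a filtrate come from the enzymes that work in the particular strain you grew, and one mutation can remove a product while leaving growth healthy. In *Gardnerella vaginalis*, for example, type strain ATCC 14018 has a premature stop in pyruvate formate-lyase and secretes no detectable formate. UPII 315-A and other *Gardnerella* do secrete it, supplying a compound that another vaginal anaerobe consumes. Your type strain may be fine, but establish that before committing.

Start by listing the enzymes behind your three acids, including pyruvate formate-lyase and its activating enzyme. Compare the available genomes to see what is normal for the species. Then spend most of your effort reading each candidate's coding regions for early stops, frameshifts and missing ends. A similarity search can report a ruined gene as present.

Order a correctly identified strain with intact pathways, preferably one with documented secretion. Favor the type strain only if it is equally good on those counts.

Before scaling up, grow three anaerobic cultures for about 48 hours, or longer if needed, and subtract the acids in uninoculated medium incubated alongside. If formate is scarce, test about 10 and 100 mM pyruvate while monitoring growth, which may suffer. Add 1 mM sodium hypophosphite to separate cultures. A steep fall in formate with little growth loss points to pyruvate formate-lyase.

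Next, choose a methanogen encoding formate dehydrogenase. Inoculate sterile, anoxic filtrate and keep a mock-inoculated portion, using a hydrogen-free headspace for both. Compare formate and pH after about five days. Consumption alone does not prove benefit, so also compare viable counts with and without 20 mM formate.

These doses and times rest on a few vaginal isolates in rich media, so pilot them with your organisms. You will need additional strains before calling any yield typical of the species.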